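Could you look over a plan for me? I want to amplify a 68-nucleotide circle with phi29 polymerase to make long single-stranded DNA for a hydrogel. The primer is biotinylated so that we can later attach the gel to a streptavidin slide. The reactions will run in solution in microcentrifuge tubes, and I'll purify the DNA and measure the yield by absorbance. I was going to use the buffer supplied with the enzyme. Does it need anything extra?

The supplied buffer suits this job. I would change it if you were growing products on a flat streptavidin slide and counting them one by one. There they can spread into faint shapes with several peaks, so spots stop corresponding to circles, and 15% PEG 4000 during amplification can bring the count to about one per captured circle.

Your DNA is made in a tube and measured by its total amount. The slide only holds the finished gel, and nothing depends on how a single product looks. There is also preliminary evidence, though no more than that, that PEG doesn't improve product number or shape in solution.

Anneal the primer to the circle, add buffer, dNTPs and polymerase, and incubate as the supplier recommends. Carry a tube without circles through the whole process to reveal background. Remove leftover nucleotides before reading absorbance, since they also absorb at 260 nm, and make sure that the DNA is evenly dissolved before you sample it. Go ahead with the ordinary mix.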